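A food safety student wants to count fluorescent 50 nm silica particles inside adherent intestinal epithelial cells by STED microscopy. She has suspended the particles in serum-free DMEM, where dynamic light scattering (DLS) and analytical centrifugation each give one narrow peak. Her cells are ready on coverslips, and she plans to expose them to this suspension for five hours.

**1. Do the narrow peaks mean that the particles will be countable?**

No. They describe only the suspension. Without serum, silica can still form micrometre-sized agglomerates on membranes. These saturate the detector, while lowering the excitation hides single particles. Watershed segmentation finds no intensity minima to split, so counting fails.

**2. How should she expose the cells?**

She should freshly dilute the aqueous stock into DMEM with 10% fetal bovine serum, starting near 9 × 10¹⁰ particles/mL, or about 11 µg/mL. Adsorbed proteins probably stabilise the particles and reduce adhesion. After five hours at 37 °C, she should wash twice and fix. Her counts will describe uptake with serum.

**3. What tells her that she can start counting?**

A pilot coverslip of exposed cells should show discrete spots without large surface clumps. If clumps appear, she should lower the dose. This check matters because the evidence comes from lung cells. She can then count spots wholly inside each cell, reporting them as objects because one spot may hold several particles.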